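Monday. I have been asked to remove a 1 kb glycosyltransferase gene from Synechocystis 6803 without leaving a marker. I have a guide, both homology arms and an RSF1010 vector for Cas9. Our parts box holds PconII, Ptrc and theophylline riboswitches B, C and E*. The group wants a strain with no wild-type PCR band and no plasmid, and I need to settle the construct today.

My instinct is to keep Cas9 low so that transformants survive. But I have about twenty chromosomes per cell to edit, and PconII reportedly falls short once induced. Riboswitch C would not help, being weak yet leaky. I need strength and tightness together, so I will put Ptrc, its 5′ UTR, the constant region and riboswitch B ahead of untagged Cas9. I will select without inducer, then check for heavy killing and edited survivors on 0.25 mM theophylline. Adding PnrsB driving LVA-tagged MazF will let me cure the vector on nickel.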